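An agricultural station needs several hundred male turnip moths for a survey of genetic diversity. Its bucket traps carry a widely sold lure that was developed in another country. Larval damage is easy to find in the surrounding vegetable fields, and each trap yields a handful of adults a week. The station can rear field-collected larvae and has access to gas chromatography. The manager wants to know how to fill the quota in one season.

Question 1. Why might simply buying more traps be wasteful?

Answer. Catch depends on attraction as well as abundance. Populations of one species can use different pheromone blends, so a reputable lure may suit these moths poorly. Every added trap would share that weakness.

Question 2. How should the station choose alternatives?

Answer. It should rear local females, measure what they emit and mix candidates accordingly. No ingredient earns a place by reputation, so the candidates should include a pair differing only in the presence of the best-known component. Eastern spruce beetles illustrate the stakes: a locally matched mixture of MCOL, seudenol and spruce terpenes, lacking the classic frontalin, can outcatch the regional lure severalfold. Whether any omission helps these moths must be tested.

Question 3. How does it pick a winner and set the trap number?

Answer. It should randomize the candidates and the commercial lure within complete blocks, using identical traps, and confirm the species caught. It then fits a Poisson mixed model, count ~ lure + (1 | block), checks overdispersion, and follows a likelihood ratio test with Tukey-adjusted contrasts. The quota divided by the winner's seasonal catch per trap gives the number needed.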